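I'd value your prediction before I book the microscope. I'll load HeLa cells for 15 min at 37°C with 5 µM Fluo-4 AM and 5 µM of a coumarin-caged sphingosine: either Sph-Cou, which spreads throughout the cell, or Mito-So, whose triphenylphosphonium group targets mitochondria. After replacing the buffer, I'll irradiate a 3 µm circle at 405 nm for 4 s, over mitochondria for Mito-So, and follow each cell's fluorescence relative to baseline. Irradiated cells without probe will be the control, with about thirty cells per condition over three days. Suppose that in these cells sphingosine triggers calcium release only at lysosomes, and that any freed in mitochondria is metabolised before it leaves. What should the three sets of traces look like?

Let's follow the sphingosine from the laser spot. Sph-Cou releases it throughout the illuminated cytoplasm, from where it can reach lysosomes and trigger calcium release. Mito-So releases it in mitochondria, where, on our assumption, it is metabolised before escaping.

Now imagine we get that contrast, with a flat no-probe control, yet our explanation is wrong. The step that control cannot see is delivery: perhaps Mito-So simply supplied too little sphingosine. To turn a clear response into nothing, the shortfall would probably have to be substantial. But a lipophilic triphenylphosphonium cation is drawn into cells and concentrated in polarised mitochondria, and we are aiming directly at them. A large deficit is unlikely in healthy HeLa cells. The coumarin fluorescence also gives us a convenient, rough check on loading and location, using brief, dim illumination in spare cells.

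Could we instead get a misleading Mito-So response because our 3 µm circle also contains lysosomes? It may well contain some, but light only releases sphingosine where the probe is. We would need considerable mistargeted probe, and with mitochondrial accumulation and the loading buffer removed, that contribution should be small. Any calcium response caused by the light alone would appear in our irradiated controls.

So we should expect Sph-Cou cells to show a clear, transient rise in Fluo-4 fluorescence, beginning within seconds of the flash and returning towards baseline over roughly tens of seconds to a few minutes, with amplitudes varying between cells. Mito-So traces should stay near a relative fluorescence of one and resemble the no-probe traces, apart from slight bleaching or an optical blip during irradiation. That pattern would support the idea that the site of sphingosine release determines the calcium response, and we can book the microscope with the plan as it stands.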